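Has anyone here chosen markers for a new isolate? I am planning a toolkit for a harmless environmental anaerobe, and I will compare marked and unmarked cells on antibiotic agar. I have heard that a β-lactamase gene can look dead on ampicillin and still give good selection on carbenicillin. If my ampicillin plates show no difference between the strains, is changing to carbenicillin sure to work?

No, but it is well worth the few extra plates. What you heard is true of *Eubacterium limosum*: ampR can fail on ampicillin agar, yet it permits selective growth at roughly 15–25 µg/ml carbenicillin. Your isolate may have a similar range, a different one or none.

Give it a fair chance by testing both drugs together at closely spaced doses. The *E. limosum* range is less than twofold wide and falls below the usual 50–100 µg/ml, so a standard plate misses it and a threefold series easily can. Try 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with a 5 µl spot of each strain on every plate. You want doses at which the unmarked spot stays blank and the marked one grows.

If you find one, repeat it with matched dilute inocula, using an empty-vector control. Follow that with real transformants, a no-DNA plate and PCR. If neither antibiotic distinguishes your strains, move to another resistance gene. For now, order both drugs and titrate them together.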